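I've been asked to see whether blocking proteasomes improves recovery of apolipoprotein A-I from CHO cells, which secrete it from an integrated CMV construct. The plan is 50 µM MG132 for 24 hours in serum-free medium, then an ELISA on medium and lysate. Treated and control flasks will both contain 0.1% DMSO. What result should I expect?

Solvent effects come to mind first, but the DMSO is matched.

What remains is that I'm disturbing a whole cell while assuming that its output machinery carries on. If that falters, the signal drops whatever happens at the intended target. Oxidants similarly make bacterial promoters seem less induced than they are, probably by spoiling the reporter enzyme or its production. My ELISA depends on continued expression, so yield could fall, and I might wrongly decide that degradation costs us nothing.

In chicken hepatoma cells, this treatment can lower CMV-driven mRNA, by an unknown route, and reduce protein severalfold in cells and medium. Other systems can go upward, so for CHO I can only suspect a fall. I'll measure transgene mRNA with each ELISA, and add 1–10 µM treatments of 2–8 hours. If RNA and protein decline together, I'll assess degradation by a short chase.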